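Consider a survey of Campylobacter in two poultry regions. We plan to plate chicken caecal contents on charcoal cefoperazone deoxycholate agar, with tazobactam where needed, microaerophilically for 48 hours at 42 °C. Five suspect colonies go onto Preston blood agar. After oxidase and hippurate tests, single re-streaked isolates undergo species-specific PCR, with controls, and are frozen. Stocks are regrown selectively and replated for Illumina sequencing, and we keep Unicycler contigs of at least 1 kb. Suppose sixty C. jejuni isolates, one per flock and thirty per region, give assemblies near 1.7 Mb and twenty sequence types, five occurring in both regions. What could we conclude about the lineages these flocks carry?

Cefoperazone, a microaerobic atmosphere and growth at 42 °C suppress most caecal bacteria, while tazobactam helps against resistant E. coli that would otherwise overgrow the plate. Picking and re-streaking a single colony then gives us, in nearly every case, the descendants of one cell. Could a contaminant or a second Campylobacter strain have travelled with it? It would have to survive that purification and remain abundant enough to affect the assembly. An appreciable amount of another gut organism would add up to several megabases, and a substantial mixture of distinct strains would tend to inflate and fragment the assembly. Ours are near 1.7 Mb, as expected for one C. jejuni genome, and a trace of a second strain would be outvoted in the consensus sequence. We can therefore take the sequence types at face value.

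We conclude that these flocks carry a diverse C. jejuni population, with at least twenty sequence types among sixty flocks. Five types occur in both regions, so the regional populations overlap, although sharing a type does not by itself establish recent transmission. The other fifteen were each recovered in only one region, and with thirty isolates per region, uncommon types could easily have been missed in the other. Each isolate identifies one lineage present in its flock, so our result is a minimum count of the circulating lineages, a quarter of which we found in both regions.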